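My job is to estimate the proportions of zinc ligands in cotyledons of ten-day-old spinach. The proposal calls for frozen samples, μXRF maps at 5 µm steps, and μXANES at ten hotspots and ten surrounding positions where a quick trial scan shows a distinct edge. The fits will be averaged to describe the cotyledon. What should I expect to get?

I notice that my comparison points have to be easy to measure, just as the hotspots are. If two lines of evidence pass through one bottleneck, their errors travel together. Bacterial taxonomists meet this when a misaligned reference set gives the wrong genus however often they resample the data or change tree methods.

My bottleneck is the trial scan, and adding positions would be my version of resampling. I expect two similar groups and an average leaning toward histidine, the main form in spinach hotspots. That would probably overstate its share. Bulk cotyledons look roughly half malate-like and only a quarter histidine-like, though the evidence is thin and preparation may explain some of the gap.

A distinct edge outside a hotspot may simply mark moderate enrichment, so agreement would leave the dilute pool untested. The comparison I need is hotspot against bulk. I will record broad-beam XANES on matched intact cotyledons, fit everything with one calibration and set of standards, and place each microbeam point on the map's intensity histogram, allowing for thickness. The proportions I report will come from the bulk spectrum.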